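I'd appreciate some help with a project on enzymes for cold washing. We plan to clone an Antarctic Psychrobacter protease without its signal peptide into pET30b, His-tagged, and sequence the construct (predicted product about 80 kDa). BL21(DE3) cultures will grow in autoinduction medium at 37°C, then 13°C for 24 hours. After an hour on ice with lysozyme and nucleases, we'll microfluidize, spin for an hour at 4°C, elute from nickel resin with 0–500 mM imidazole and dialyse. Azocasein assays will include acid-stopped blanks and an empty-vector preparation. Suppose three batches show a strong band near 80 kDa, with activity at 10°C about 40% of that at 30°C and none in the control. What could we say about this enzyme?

Azocasein reports proteolysis because cleavage releases coloured peptides that stay soluble when acid precipitates the remaining substrate. Your acid-stopped blanks account for background colour, and the empty-vector preparation accounts for E. coli proteases carried through the purification.

Could the material be a clipped or incorrect protein? Sequencing establishes what is encoded, nickel binding selects for the tag, and substantial clipping would give smaller bands in place of a strong one near 80 kDa. A gel could miss the loss of a few terminal residues, but that would still be your enzyme. With the predicted size in three batches and an inactive control, there is no good reason to doubt its identity.

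You could say that you have reproducibly made a soluble, active recombinant Psychrobacter protease that retains about 40% of its 30°C activity at 10°C. Provided the readings are in the assay's linear range, that is a 2.5-fold fall over 20 degrees, or about 1.6-fold per ten degrees. An enzyme following the rough rule of doubling every ten degrees would retain 25%, so it is reasonable to call yours cold-active and a promising candidate for cold washing.

Two temperatures won't locate its optimum, so the next stage is a profile from about 5 to 60°C, followed by activity and stability at pH 8–11 in detergent, and stain removal from fabric at 10–15°C beside a commercial protease.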